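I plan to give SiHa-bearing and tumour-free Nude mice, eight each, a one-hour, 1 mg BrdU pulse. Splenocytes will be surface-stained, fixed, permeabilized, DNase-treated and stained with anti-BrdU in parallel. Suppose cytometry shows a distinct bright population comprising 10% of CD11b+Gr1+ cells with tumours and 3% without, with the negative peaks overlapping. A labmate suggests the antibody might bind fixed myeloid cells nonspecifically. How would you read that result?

I first ask what nonspecific binding would look like. Fixed myeloid cells can be sticky, through Fc receptors and exposed granule contents, and a tumour could change that. But general stickiness should shift or broaden the whole population. Here the negative peaks overlap and a separate bright population appears in samples stained together, which is what I expect when cells in S phase take up a short pulse.

Could a small, especially sticky subset do it? Eosinophils, for example, can bind some conjugates strongly. They would have to supply an extra seven percent of the gate at the brightness of true incorporation. I think that unlikely, and their high side scatter would tend to expose them. An identically processed spleen from a tumour-bearing mouse given no BrdU would test this directly, though I would expect almost no bright cells.

I also wonder whether labelled cells could have arrived from marrow. One hour leaves very little time to finish DNA synthesis, leave and accumulate in the spleen, so that contribution should be small.

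I would read this as real BrdU incorporation, with roughly three times the fraction of splenic CD11b+Gr1+ cells in S phase in tumour-bearing mice. That fits tumour-driven myelopoiesis in the spleen. It could reflect a larger share of immature, cycling cells within the gate, so I would not claim that each cell divides three times faster.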